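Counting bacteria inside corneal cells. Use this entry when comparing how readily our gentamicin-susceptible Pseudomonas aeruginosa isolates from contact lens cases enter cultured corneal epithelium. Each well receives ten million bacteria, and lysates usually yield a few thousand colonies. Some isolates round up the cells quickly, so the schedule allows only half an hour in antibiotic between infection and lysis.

A quick count can mistake surface survivors for internalized bacteria. Even 99.9% killing leaves 10,000 from this inoculum, more than the entire expected signal.

1. Expose each isolate's full inoculum to 0.25, 0.5, 1 and 2 mg/mL gentamicin in cell-free assay medium for 30 minutes at 37 °C. The customary 100 µg/mL may act too slowly. Bordetella bronchiseptica can need 1 mg/mL, but that thinly supported figure may not transfer.
2. Wash out the drug and plate everything, because aliquots miss rare survivors. Adopt the lowest dose that repeatedly leaves no colonies.
3. Infect without centrifugation, then apply that dose. Forced contact accelerates damage, letting gentamicin reach internal bacteria.
4. Measure lactate dehydrogenase in the medium before lysis. Release above uninfected controls indicates leaky cells, so reduce the inoculum or infection time.
5. Wash, lyse with 0.5% Triton X-100 and plate. Report 100 × recovered count / input count to allow for unequal inocula.
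6. Confirm differences by microscopy that separates internal from surface bacteria, since concentrated gentamicin might also enter intact cells.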